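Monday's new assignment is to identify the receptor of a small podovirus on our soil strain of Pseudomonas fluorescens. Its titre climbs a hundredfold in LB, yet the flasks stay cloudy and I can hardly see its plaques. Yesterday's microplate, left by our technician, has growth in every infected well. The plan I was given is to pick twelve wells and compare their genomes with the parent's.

Those wells probably hold mostly sensitive cells. LB may leave too little receptor exposed for mutants to gain an advantage. Before picking anything, I will grow exponential cells in LB and acetate minimal medium, with and without one phage per cell, for 24 hours. I want visible clearing and a low ratio of infected to uninfected growth curve area. Whichever medium delivers that, I will keep for precultures, selection, purification and validation. Other labs have had mixed results, so I must see the parent clear for myself.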